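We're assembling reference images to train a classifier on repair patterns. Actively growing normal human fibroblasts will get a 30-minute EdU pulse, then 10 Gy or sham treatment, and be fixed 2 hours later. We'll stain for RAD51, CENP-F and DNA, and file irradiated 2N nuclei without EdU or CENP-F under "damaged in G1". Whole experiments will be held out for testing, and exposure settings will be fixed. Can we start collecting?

With classifiers, people usually worry about leakage between training and test images, which holding out whole experiments prevents. The weak point is that your label names a past condition, while the evidence for it is gathered later. Anything that changes state in the interval is mislabelled, and because that happens in every batch, agreement between batches won't reveal it.

In your dishes, cells irradiated in G2 or mitosis can finish dividing. Each leaves two damaged daughters that meet all your criteria, since replication ended before the pulse. Although it hasn't been watched directly, this probably occurs even within 2 hours of 10 Gy, and it could supply every RAD51-positive image in that folder. The classifier would learn inherited damage as the signature of a G1 response, and still test well.

Hold off until the plan includes cultures prevented from dividing. Prepare sham and irradiated sets, each with vehicle or 50 ng/mL nocodazole, from 1 hour before irradiation right through to fixation, including in any washes. Leave the EdU in as well, to catch cells entering S, and reject mitotic and 4N cells. Score about 200 G1 nuclei per set in three experiments, subtract the matching shams, and check that S/G2 cells still recruit RAD51 in the drug. Take your "damaged in G1" images from the blocked cultures, even if they prove to have no foci, and label the unblocked ones "G1 at fixation".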